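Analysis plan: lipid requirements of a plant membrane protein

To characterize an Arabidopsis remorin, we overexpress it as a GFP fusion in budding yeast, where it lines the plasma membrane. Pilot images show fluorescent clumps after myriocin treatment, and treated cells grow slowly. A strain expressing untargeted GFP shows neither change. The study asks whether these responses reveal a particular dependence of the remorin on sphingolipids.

Clumping and slow growth can develop when cells short of sphingolipids fail to handle an abundant membrane-targeted protein, whatever its identity. Lipid-anchored GFP can show both, sometimes as strongly as the protein under study. Untargeted GFP escapes because it asks little of membrane trafficking. Our primary comparison will therefore be with anchored GFP.

We will express four constructs from one vector and promoter: the remorin, a binding-impaired variant, untargeted GFP, and GFP terminating in the last nine residues of Ras2. In untreated cells, the anchored control must outline the plasma membrane, leave growth intact and accumulate to about the remorin's level.

All four will receive solvent and a myriocin series starting below 1 µM. We will analyze doses at which untargeted GFP cells grow well. Puncta will be scored after six hours of induction. Growth will be assessed independently after three days as R = treated growth / untreated growth.

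Similar puncta and R values for remorin and anchored GFP will be reported as a general handling defect. Only a stronger remorin response will be considered potentially specific. Because their membrane attachments differ, matching phenotypes will not prove a shared mechanism.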